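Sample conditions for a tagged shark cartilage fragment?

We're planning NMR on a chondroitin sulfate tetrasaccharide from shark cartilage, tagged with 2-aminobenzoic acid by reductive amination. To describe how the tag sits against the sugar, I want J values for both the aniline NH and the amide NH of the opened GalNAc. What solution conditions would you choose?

Start at pH 9.4 and 5 °C, using 1 mM sugar in 95% H2O/5% D2O. For the hyaluronan tetrasaccharide carrying your tag, that pH is best for the two linker NH protons, so the customary avoidance of base misses the optimum. Whether this carries over to chondroitin sulfate is unsettled. Compare 1D spectra at pH 6, 8 and 10, without water presaturation, and merge restraints across pH values only if the nonexchangeable shifts match. If both NH signals show resolved splittings at 9.4 and the others are no better, take your J values there.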